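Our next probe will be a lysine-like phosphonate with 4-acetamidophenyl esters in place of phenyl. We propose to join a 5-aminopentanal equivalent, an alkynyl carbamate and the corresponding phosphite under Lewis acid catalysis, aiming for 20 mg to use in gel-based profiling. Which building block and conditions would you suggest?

Start with the amine, which must stay hidden from an aldehyde while a Lewis acid is present. Protection that is shed in acid can fail under those conditions, letting the molecule react with itself.

For this chain, one Boc allows cyclisation, and two give 5% or less in the condensation, possibly because one is stripped off. I would not expect different aryl esters to save that material.

Skip double Boc and use 5-azidopentanal, which condenses in about 60–70%, though examples are few. Keep it small in scale, shielded, undistilled and free of inorganic azide. The catalyst must also fit the phosphite: yours calls for boron trifluoride etherate in acetonitrile, whereas copper triflate in dichloromethane is for triphenyl phosphite. Pilot that step, then uncover the amine with polymer-supported triphenylphosphine in THF and water over about 72 hours. Check by NMR that both aryl esters survive.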